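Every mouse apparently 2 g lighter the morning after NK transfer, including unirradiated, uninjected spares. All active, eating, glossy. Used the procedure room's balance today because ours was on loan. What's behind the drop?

It's almost certainly the balance. The spares had neither irradiation nor cells, so treatment cannot explain their drop, and the same 2 g loss in every bright, glossy, feeding mouse is what a difference between instruments looks like. A real overnight loss of that size, around 8 to 10% of body weight, would normally vary between animals.

You can settle it in a few minutes:

1. Check that the procedure room balance is level, set to grams and away from draughts, with nothing touching or trapped under the pan. Tare it with the empty weighing container in place.
2. Weigh a 20 g check weight on it. Failing that, 20 mL of water in a tared tube is close enough to reveal a 2 g error.
3. Put the same object on your own balance, wherever it is on loan, since either could be the inaccurate one. Testing 10 g and 30 g as well shows whether the error is a fixed offset or proportional.
4. Reweigh a few mice, including spares, on whichever balance proves accurate.

If the balances disagree, keep today's raw readings, note which instrument you used, and record the reweighs alongside them. Avoid simply adding 2 g back unless you have measured that offset. Meanwhile, comparing each treated group's change with that of the spares will still show any treatment effect, and from your description there is none.

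If the balances agree, check whether the baseline was taken with a different tare or at a different time of day, as mice can vary by a gram or so over the daily cycle. Glance at the water supply too, and reweigh tomorrow at the baseline hour.

The mice sound fine, so carry on with the experiment and your usual monitoring. For future runs, stick to one balance and one time of day, and keep a check weight with the weighing container so that any swap is caught before the first mouse.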